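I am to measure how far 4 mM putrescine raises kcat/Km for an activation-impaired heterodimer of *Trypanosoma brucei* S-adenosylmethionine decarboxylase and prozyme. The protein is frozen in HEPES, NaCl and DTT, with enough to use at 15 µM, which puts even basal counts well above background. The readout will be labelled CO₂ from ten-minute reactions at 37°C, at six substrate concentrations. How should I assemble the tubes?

The obvious fear with a weak mutant is too little signal, but 15 µM covers that.

What nobody has specified is the interval between giving the stimulus and reading the response. If convenience decides it, I may record a late recovery as a poor one. I remember that putting a gene back into a *Pseudomonas* mutant can seem useless in early leaf samples and effective in late ones, possibly owing to altered expression from the plasmid.

Putrescine is my rescuing agent, and this stock contains none. Four millimolar sounds like enough to act instantly, yet activation of this enzyme apparently takes its time. Adding protein last would risk understating how much activity the mutant can regain.

So substrate goes in last. I'll split the protein between putrescine and buffer, cap both, and leave them at 37°C for two hours. Basal activity is reported to withstand that, though I'll compare my buffer arm with fresh protein, because any loss would exaggerate the ratio. Then I'll add a small volume of warm substrate, keeping putrescine at 4 mM, quench in the linear range, and compare kcat/Km between arms.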